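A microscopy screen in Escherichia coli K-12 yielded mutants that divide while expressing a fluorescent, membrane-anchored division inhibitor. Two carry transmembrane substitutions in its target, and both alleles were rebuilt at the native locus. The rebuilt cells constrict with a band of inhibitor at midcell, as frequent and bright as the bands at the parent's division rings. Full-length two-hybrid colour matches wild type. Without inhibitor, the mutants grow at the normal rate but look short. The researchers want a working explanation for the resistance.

Resistant cells arise when an inhibitor fails to reach its target, when the target tolerates it, or when increased division activity overcomes it. Two-hybrid colour reports association between fusion proteins, so an unchanged signal is usually taken to favour the last two routes.

That inference fails when a helix substitution removes septal recruitment while sparing the full-length signal. The inhibitor would then be diffuse. Here it forms normal bands in cells containing only mutant target, so the usual reading stands and no isolated targeting segment needs testing.

The remaining routes differ in what they predict without inhibitor. Tolerance alone need not alter division, whereas activation typically makes cells divide at a shorter length. Grow parent and mutants under identical uninduced conditions, measure cells from independent cultures, and divide each mutant's mean length by the parent's.

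A ratio reproducibly below one, with unchanged growth rate, supports activation as the working explanation. A ratio near one would leave tolerance plausible. Neither result measures binding affinity or reveals how the inhibitor blocks its normal target.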